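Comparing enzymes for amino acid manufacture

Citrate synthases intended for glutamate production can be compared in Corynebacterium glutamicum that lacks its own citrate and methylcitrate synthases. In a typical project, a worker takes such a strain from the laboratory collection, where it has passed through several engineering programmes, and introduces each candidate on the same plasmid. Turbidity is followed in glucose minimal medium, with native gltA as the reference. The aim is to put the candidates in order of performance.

Before ranking anything, establish how much of the true wild-type growth rate the native gene restores. Cultivate the wild type, the host with gltA and the host with empty vector under identical assay conditions. Obtain µ by regressing ln(OD) on time over the exponential phase, and calculate:

Recovery = µ(host with gltA)/µ(wild type).

The gltA reference alone is inadequate because a much-handled strain may have acquired an unrelated limit on growth. Every enzyme active enough to reach that limit then appears equal to the native one, even when activities differ many times over.

No universal pass mark exists, since plasmid load and expression level also influence recovery. The warning is a large deficit combined with near-identical rates from dissimilar enzymes. In that event, introduce only the required deletions into a vigorous parent, verify recovery again, and repeat the whole comparison. Correcting one known lesion may leave the real limit in place.

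A host that recovers well and distinguishes weak enzymes from strong ones needs no replacement. Persistent ties call for extract assays, and the final choice requires measurements of glutamate and by-products.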